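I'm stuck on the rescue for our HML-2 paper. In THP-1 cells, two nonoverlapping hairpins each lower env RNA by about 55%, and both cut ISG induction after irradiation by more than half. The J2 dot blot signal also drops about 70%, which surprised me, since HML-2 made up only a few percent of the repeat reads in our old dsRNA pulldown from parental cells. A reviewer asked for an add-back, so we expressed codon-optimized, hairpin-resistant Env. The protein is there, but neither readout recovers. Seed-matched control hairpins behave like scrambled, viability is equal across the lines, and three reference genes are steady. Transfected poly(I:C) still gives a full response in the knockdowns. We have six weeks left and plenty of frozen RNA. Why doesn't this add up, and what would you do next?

Most likely, you restored the protein when the phenotype depends on RNA, possibly from several ERV families. Codon-optimized env lacks the native sequence, LTRs and antisense pairing that could generate dsRNA, so its failure only shows that Env is insufficient. Your controls argue well against seed effects, toxicity and defective downstream signaling.

Removing half of a few percent cannot directly remove 70% of the J2 signal. My first suspicion is that other families fell too. ERV dsRNA activates interferon and NF-κB, which can drive ERV promoters, so even specific hairpins could quiet distant families, though this feedback is unproven. The hairpins may also deplete readthrough RNAs carrying HML-2 alongside inverted Alus. Alternatively, HML-2 may dominate after irradiation, which an unirradiated pulldown would miss, or the blot may exaggerate the change. Loss of Rec, Np9 or Gag-Pol is also possible, since your construct would not be expected to restore them.

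This week, run qPCR on your frozen RNA for about five expressed families regardless of sequence similarity (HERV9NC, HERV4 and HERVK3 are good starters). Test each hairpin, with and without irradiation, using no-RT controls and primers that cannot amplify HML-2. Repeat the blot with a twofold dilution series, a methylene blue loading stain and an RNase III control. Map both hairpins against expressed loci and other repeats, allowing mismatches. Include SVA, which carries HERV-K-derived env and LTR sequence and could be a shared target.

In parallel, submit frozen RNA for stranded, rRNA-depleted sequencing of J2 pulldowns and inputs. Use scrambled and both hairpins, with and without irradiation, ideally in triplicate. Add a dsRNA spike-in before pulldown so that normalization preserves a global loss. Loss concentrated around HML-2 loci supports readthrough, a large HML-2 share after irradiation supports a direct contribution, and widespread loss suggests an indirect effect. If that is feedback, blocking interferon or NF-κB should lower the other families in controls, and restoring signaling should raise them in knockdowns. If sequencing is too slow, use J2 pulldown qPCR for HML-2, any families that fell, SVA, inverted Alus and mitochondrial RNA, a major dsRNA source.

Start LTR5Hs CRISPRi now only if the system already works in your cells, bearing in mind that it can affect neighboring genes. I would not stake six weeks on native RNA rescue, because overexpression can itself induce ISGs. Give the reviewer the negative Env rescue and the new RNA data. If other families fall, attribute the phenotype to reduced expression of several families following HML-2 targeting. Otherwise, limit your claim to dependence on transcripts targeted by the hairpins.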